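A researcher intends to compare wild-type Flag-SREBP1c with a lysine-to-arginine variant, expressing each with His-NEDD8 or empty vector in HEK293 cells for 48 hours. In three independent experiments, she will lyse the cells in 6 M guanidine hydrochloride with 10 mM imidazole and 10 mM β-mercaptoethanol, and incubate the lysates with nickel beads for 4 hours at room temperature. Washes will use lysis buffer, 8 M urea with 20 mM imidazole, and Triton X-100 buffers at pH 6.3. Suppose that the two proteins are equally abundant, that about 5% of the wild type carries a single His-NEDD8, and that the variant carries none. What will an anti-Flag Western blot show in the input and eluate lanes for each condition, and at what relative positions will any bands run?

My first question is whether unmodified SREBP1c could reach the eluate. Six molar guanidine unfolds both it and NEDD8, destroying noncovalent complexes while leaving the isopeptide bond intact. Direct sticking to beads is opposed by imidazole, urea, detergent and pH 6.3. If roughly half the conjugate is recovered, the signal represents 2.5% of total SREBP1c, so carryover would need to approach a few percent to rival it. I'd expect roughly 0.1% or less after these washes. Any carryover would also run at the unmodified size and appear with empty vector.

Could the beads run out of capacity? Free His-NEDD8 and its other conjugates, especially cullins, will compete, but a dish probably supplies micrograms to tens of micrograms of tagged material. A typical 50 μL of resin binds hundreds of micrograms or more. Ordinary Ni-NTA tolerates 10 mM mercaptoethanol, and four hours is ample for binding, while guanidine inactivates deneddylases almost immediately. I see no likely loss large enough to erase the signal.

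In the inputs, I expect an equally strong Flag band in all four conditions, at roughly 125 kDa for full-length precursor or 60 to 70 kDa for a mature-form construct. Wild type with His-NEDD8 will also contain a species about 10 kDa larger, at roughly one-nineteenth the main band's intensity. It may be faint or unresolved, particularly above the precursor.

In the eluates, only wild type with His-NEDD8 should give a clear band, running about 10 kDa above the main input band, with no ladder. The variant with His-NEDD8 and both empty-vector lanes should be essentially blank. The unmodified 95% is washed away, so any band at its position should be only trace background.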